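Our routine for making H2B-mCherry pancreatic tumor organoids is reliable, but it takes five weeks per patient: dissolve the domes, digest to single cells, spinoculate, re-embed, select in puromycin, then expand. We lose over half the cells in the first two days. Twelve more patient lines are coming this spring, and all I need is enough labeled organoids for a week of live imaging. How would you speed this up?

I'd skip making stable lines and use a live DNA dye such as SPY650-DNA, which labels established organoids within hours. Start at 1:1000 and 1:3000, keep it in the medium and minimize illumination. Pilot the full week on an existing line, comparing growth and mitoses with undyed wells, because DNA dyes can disturb division. Check brightness in each patient line, as efflux varies.

Where dye fails, keep H2B-mCherry but drop selection and expansion. Seed shallowly in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, which admits lentivirus even once set, unlike pure Matrigel. Add virus to the medium and image a few days later. Pancreatic lines may differ, so pilot dose and labeled nuclei per organoid.

Alternatively, transduce suspended clusters of 5 to 10 cells, which survive better than singles, with 10 µM Y-27632 from digestion through day three. Plate directly into imaging dishes and pick bright organoids after 7 to 10 days. Mosaic labeling suits cell tracking, so reserve puromycin for experiments needing every nucleus, and freeze spare transduced cells.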